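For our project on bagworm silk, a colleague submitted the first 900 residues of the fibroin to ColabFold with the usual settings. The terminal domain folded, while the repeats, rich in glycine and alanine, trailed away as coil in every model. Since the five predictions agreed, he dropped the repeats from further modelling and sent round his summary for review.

Dropping the repeats is premature. The models share one MMseqs2 alignment, and that search can leave repeats nearly uncovered, producing coil five times over. He should plot non-gap depth along the fragment. If the repeats are shallow, he should keep them unmasked, merge Jackhmmer hits from UniRef90, small BFD and MGnify, verify that their depth rose, and predict again. The alignment can grow several hundredfold and yield a consistent fold. The benefit is not established generally, so he should report both searches and check any fold against fibre diffraction.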